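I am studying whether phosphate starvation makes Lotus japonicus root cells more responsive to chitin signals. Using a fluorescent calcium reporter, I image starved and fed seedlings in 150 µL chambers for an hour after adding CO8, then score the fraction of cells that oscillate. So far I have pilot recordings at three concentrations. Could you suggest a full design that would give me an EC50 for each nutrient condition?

Your design needs to keep CO8 intact while you image. Root chitinases shorten it into less active pieces, with a half-life of only about 10 minutes on Medicago. If starvation changes enzyme secretion or root size, a plain dilution series could mistake altered breakdown for altered perception.

Split each nutrient group in two. Incubate one half in 1 mM acetazolamide for 30 minutes, then apply CO8 that also contains 1 mM acetazolamide, since roots continue making chitinase. Give the other half solvent at the same pH. Cover approximately 0.1 nM to 10 µM plus zero, fit sigmoid curves with independent maxima, and report all four EC50 values. The inhibited pair should better reflect perception, though protection is incomplete.

The inhibitor makes Medicago calcium responses quicker and more sensitive, but you need to verify its usefulness in Lotus. Follow CO8 in the chamber liquid by MALDI-TOF, with and without it, and omit it if unprotected loss is negligible. Because it also blocks carbonic anhydrases, check that the calcium response to flg22 is unchanged.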